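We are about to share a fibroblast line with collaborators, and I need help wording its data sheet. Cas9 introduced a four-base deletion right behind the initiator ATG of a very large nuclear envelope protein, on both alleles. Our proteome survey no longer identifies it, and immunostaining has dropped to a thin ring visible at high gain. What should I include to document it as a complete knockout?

Rings like yours can arise when the edited message survives and ribosomes probably start farther along, even beyond many out-of-frame ATGs. Output can approach 10% of normal without yielding identified peptides, though that number reflects only one protein.

Before claiming complete loss, build a separate whole-gene deletion and confirm its structure and lack of transcript. Stain it with your line and wild type, in replicate. Subtract its mean unsaturated intensity from both, then divide your line's remainder by wild type's to estimate the protein left. Pending that result, put "strongly reduced expression" on the sheet.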